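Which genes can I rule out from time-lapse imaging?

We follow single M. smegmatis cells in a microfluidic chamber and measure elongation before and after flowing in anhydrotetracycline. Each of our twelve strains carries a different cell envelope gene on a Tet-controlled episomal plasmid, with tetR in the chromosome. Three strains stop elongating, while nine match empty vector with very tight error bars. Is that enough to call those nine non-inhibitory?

No. Residual TetR repression can keep protein below its inhibitory threshold even with extra inducer, and precise imaging cannot fix that.

Electroporate all twelve plasmids into cells lacking TetR, and divide their colonies per microgram by empty vector's. Include a known inhibitor, and confirm that the same DNA transforms your uninduced TetR strain normally. Reproducible ratios below about 0.01 indicate inhibition, but a tenfold drop is unconvincing. Check that provisional cutoff against your replicates. Count positives from either assay, and accept negatives only when sequence-verified, repressor-free transformants also grow normally.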